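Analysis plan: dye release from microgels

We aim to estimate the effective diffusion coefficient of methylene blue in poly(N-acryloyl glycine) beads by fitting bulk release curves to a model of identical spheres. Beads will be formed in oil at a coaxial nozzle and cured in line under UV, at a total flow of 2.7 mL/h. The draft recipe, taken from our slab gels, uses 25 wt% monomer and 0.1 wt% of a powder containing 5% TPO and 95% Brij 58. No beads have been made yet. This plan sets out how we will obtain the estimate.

The estimate depends first on reducing the powder. Diffusion time scales with radius squared, so a mixture of sizes distorts a single-radius fit. The slab loading carries enough surfactant to lower interfacial tension and push the nozzle into jetting, a failure that slabs cannot show.

1. We will screen downward in tenfold steps by photorheology and adopt the lowest loading that gels reliably. The default is 0.001 wt% whole powder. Each gram of feed will then contain 10 mg of a stock made from 10 mg of powder and 10 g of water.

2. Monomer will remain at 25 wt% and near pH 3 for fast gelation. Calcium will be excluded to limit satellite droplets.

3. Exposure will start near 20 minutes and be at least ten times the film gel time. Residence time is illuminated volume over total flow, so we need 0.9 mL of lit FEP tubing. Flows will be tuned for steady dripping and the volume adjusted to match.

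4. Each batch will be assessed by FTIR and by sizing about 100 beads in oil. Acceptance requires high conversion and a diameter standard deviation below 10% of the mean.

5. Small, variable beads will prompt less powder or slower flow. Cloudiness or debris will prompt longer exposure before any extra powder. Fused beads will be treated as coalescence before gelation.

6. Accepted beads will be washed, loaded with dye and measured again in release buffer, since they swell. We will fit the diffusion coefficient using that swollen radius and report its variation across independent batches.

The default loading rests on limited experience with one device, and the surfactant explanation is an inference. The point between 0.001 and 0.1 wt% at which uniformity fails is unknown. Any increase forced by weak light or heavy oxygen ingress will therefore require repeating step 4.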